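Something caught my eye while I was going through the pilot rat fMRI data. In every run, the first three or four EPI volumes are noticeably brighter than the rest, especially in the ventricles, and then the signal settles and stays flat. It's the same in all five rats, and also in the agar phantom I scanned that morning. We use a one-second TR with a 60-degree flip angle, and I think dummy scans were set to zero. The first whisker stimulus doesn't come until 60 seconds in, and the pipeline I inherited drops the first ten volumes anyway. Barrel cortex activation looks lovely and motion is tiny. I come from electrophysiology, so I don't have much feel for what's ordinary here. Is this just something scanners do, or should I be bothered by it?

It's just something scanners do, and your data are fine. You're seeing the magnetization approach its steady state.

Before a run, the protons are fully relaxed, so the first pulse gets the largest possible signal. One second isn't long enough for complete recovery, so the next few volumes get progressively less, until what each pulse uses matches what recovers between pulses. It's rather like synaptic depression reaching a plateau during a stimulus train. Cerebrospinal fluid recovers slowest (it has a long T1), so it falls furthest and the ventricles stand out. Seeing it in agar confirms that it isn't physiology.

Dummy scans simply play those first pulses without saving the images, so with zero you get to see the settling. At your TR and flip angle it's essentially over within five volumes. Dropping ten is ample, and still leaves 50 seconds of clean baseline.

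The one thing to confirm is that your stimulus timing accounts for the dropped volumes, so the first onset is at 50 seconds in the trimmed series. Your lovely barrel activation suggests it does. I'd keep the protocol as it is, since adding dummy scans can shift the timing relative to your stimulus trigger. That bright first volume can even be handy for registration, as its contrast is sometimes better.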